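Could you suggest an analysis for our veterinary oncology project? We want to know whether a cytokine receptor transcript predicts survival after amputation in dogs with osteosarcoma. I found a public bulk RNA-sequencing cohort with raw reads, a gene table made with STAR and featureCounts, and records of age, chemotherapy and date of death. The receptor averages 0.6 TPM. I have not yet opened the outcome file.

The usual route is to take the deposited table and report one hazard ratio, but that conceals how much the answer depends on processing. At 0.6 TPM, a few differently assigned reads can move a dog well up or down the ranking.

Declare the deposited table primary now. Then quantify the raw reads again, for example with RSEM and a current canine annotation, recording all versions. Keep the tumors present in both tables and express each as log2(TPM + 1).

Measure agreement with Spearman and Pearson correlations, and count how often a dog stays on the same side of the median, remembering that coin flips would manage half. Convert each version to z = (x − mean)/SD across these dogs. Run the same Cox model twice, using continuous z, age and chemotherapy, with any stratification applied to both.

Present both estimates and intervals beside the agreement figures. Similar effects are robust to the processing tested. If conclusions conflict, keep the primary and call it processing-sensitive. This concern rests on limited human data, so your comparison will show whether it applies to your receptor.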